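An attachment that lasts through preparation may fail in the next liquid. That is the thread in today's reading.

Enzymes can be fastened to zeolite particles with a binding peptide. They survive ordinary washes, but after only mild crosslinking a releasing solution still removes them. The particles lose activity, which looks like enzyme damage unless someone also assays the liquid.

Filtration membranes coated with charged layers and mineral sheets can shed their fresh coating in water, probably because it never made close contact with the support. Brief, mild drying helps it stay. In each case, apparent failure of a material may really be its departure.

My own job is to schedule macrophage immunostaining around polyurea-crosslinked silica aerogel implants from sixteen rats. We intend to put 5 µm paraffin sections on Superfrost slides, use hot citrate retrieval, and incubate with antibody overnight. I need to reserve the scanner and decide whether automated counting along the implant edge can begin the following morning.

Those counts assume that a slice stays attached through many solutions, any of which might release it. The aerogel is my enzyme or membrane coating, and the glass is its support. If it leaves with its surface macrophages, the software will trace the rim of a hole and undercount. I can't assume that crosslinking or drying would cure this, since the attachments differ.

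What is known is that this aerogel survives paraffin work but readily comes off Superfrost, silane and poly-L-lysine early in staining, while egg albumin-coated glass holds it through H&E and coverslipping. Whether albumin withstands hot retrieval is untested for this material. I'll put a pilot ahead of the scanner booking, running implanted and unimplanted sections on albumin through the entire protocol, with a no-primary control for background. I'll photograph the same fields before dewaxing and after coverslipping, and schedule counting only if the implant edge remains in place.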